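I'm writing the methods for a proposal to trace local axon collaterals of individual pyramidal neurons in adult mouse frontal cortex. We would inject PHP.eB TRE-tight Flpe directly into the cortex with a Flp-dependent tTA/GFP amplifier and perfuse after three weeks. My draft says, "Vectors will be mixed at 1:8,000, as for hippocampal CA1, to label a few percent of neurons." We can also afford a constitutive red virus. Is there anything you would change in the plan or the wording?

I would replace the fixed ratio with a short pilot. Density at a given ratio varies by region: CA1 suits 1:10,000–1:1,000, while Purkinje cells take about 1:30, or 30–300 times more driver, to look equally sparse. Your hippocampal figure therefore cannot promise a percentage in cortex.

For frontal cortex, make 1:300 your opening choice and bracket it with 1:30 and 1:3,000. Give every animal the same amplifier dose and the same dose of that red virus, so that only the driver differs. At three weeks, count GFP cells among the red neurons and see whether you can follow each one's processes without confusing it with a neighbour. Expect more crowding at the injection centre.

You can safely write, "Because the driver dose needed for sparse labelling differs between regions, we will compare three ratios, centred on 1:300, against an infection marker." It would go too far to call 1:300 optimal, or to state that promoter activity causes the regional difference. Use the new sentence and budget for the pilot.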